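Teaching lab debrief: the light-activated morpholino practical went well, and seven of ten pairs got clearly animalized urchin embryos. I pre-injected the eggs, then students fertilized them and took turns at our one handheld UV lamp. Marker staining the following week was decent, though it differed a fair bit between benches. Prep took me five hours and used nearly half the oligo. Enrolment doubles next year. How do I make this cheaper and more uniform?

I'd illuminate the injected eggs together before handing them out for fertilization. The lamp queue probably gave each bench a different knockdown time, and protein made before activation persists. With β-catenin in Paracentrotus lividus, about 20 minutes of translation after fertilization is enough to switch on skeletogenic markers, even in embryos that end up animalized. Use a monolayer at a fixed distance and exposure, and pilot it with UV-only controls to check fertilization and development.

To save oligo, backload only 0.5 µl per needle from small aliquots, since almost all the waste is leftover mix. Inject about 30 eggs per group of four, and stain with shared reagents and one development time.

If photoactivation isn't the lesson, plain morpholino is cheaper. Cheaper still, animalize the class's embryos with zinc, titrated beforehand, and inject just one demonstration batch.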